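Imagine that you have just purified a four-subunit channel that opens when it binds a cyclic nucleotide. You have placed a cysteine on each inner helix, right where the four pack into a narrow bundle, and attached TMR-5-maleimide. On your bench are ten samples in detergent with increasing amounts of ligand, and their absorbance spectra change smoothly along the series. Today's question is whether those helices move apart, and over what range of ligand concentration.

You will see a band near 520 nanometers, which belongs to dark, stacked dye pairs, and you will want to use it as a ruler. But think of two plates jammed in a crowded rack. They may need more room before they can lie face to face. This dye has hardly any linker, so opening the bundle can increase stacking. That picture is unproven and rests on little evidence, and long linkers or floppy sites may do the opposite. Let known states tell you what the band means.

For separation, we use homo-FRET. Identical rhodamines pass energy between them, with a Förster radius of about 44 angstroms, and those hops scramble polarization.

First, make two preparations, with 0.05 and 0.5 dye per subunit. The binomial expression C(4,k)p^k(1−p)^(4−k) gives the fraction with k dyes at labeling level p. Your labeled channels will mostly have a lone dye in one tube and several in the other.

Second, titrate both. Collect A520/A554, mean emission wavelength and anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). The letters name the excitation and emission polarizers, and G is IHV/IHH. The lone dyes should hardly respond. Otherwise, ligand is affecting the probe itself.

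Third, and this matters most, watch how far the crowded sample's anisotropy lies below the control's. If that deficit shrinks, the helices are parting, even while the dimer band grows.

Fourth, make sure mean lifetimes agree in both preparations throughout. A quenched dye has less time to depolarize and can fool you.

Fifth, fit the anisotropy decays with two exponentials, linking the slow tumbling time across preparations at each ligand concentration. The fastest hops appear simply as a lowered starting value.

Finally, give every readout its own sigmoid and compare midpoints with channel activation. Where they disagree, favor anisotropy. Just don't quote angstroms unless you have modeled the dimers and the mixture of labeled species.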